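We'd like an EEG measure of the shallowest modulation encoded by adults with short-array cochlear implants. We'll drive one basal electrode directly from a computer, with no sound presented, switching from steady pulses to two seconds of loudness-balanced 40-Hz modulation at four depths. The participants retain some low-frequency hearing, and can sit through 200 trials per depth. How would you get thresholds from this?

Residual hearing is the obvious concern, but direct stimulation gives it no sound to pick up.

What matters more is that you must choose one consequence of a hidden process to represent it. Each consequence has its own conditions, and can be absent while the process carries on. In the chick tailbud, the standard reporter gene for retinoic acid barely stains, although a second gene shows that signalling is active.

Your standard reporter would be the cortical change response at the switch. With apical stimulation, it usually disappears below full depth despite continued encoding, for reasons unknown. I suspect that your arrays would behave similarly, making fitted thresholds too high or impossible to obtain.

Make the 40-Hz steady-state response your primary measure, and score both in the same trials to check my suspicion. Sample fast, around 262 kHz, use the opposite mastoid, and interpolate across each pulse before filtering. Then confirm each person's response is neural: phase lag across 34, 37, 40 and 43 Hz should imply a 30–50 ms delay, against roughly zero for artifact. Give the shallowest significant depth as an upper bound, since this response can miss encoding too.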